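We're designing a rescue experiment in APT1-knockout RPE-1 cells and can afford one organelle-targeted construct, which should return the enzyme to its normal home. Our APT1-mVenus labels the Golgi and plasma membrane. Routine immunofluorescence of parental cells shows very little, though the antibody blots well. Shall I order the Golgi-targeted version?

Hold the order until you have located native APT1, which is probably mainly mitochondrial. The mVenus tag likely causes your pattern, and conventional permeabilization can leave the endogenous enzyme undetected. Replace that step with antigen retrieval, giving fixed parental cells 30 minutes in pH 9.0 Tris-EDTA containing 5% SDS and then 95°C for 5 minutes. Cool and rinse well before blocking and labeling. This has not held up in every lab, so stain your knockout alongside, with both protocols. Choose the targeting signal from whichever staining is unique to parental cells.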